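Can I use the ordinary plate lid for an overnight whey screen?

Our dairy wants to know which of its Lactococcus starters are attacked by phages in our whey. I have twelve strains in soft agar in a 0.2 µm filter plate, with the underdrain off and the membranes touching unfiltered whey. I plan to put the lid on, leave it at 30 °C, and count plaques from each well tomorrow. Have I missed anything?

Best answer: Use adhesive PCR film, pressed onto every well rim with no vents. Under a loose lid, wells can lose liquid even while touching the whey. Soft agar may then yield no phage, making a vulnerable starter look safe, and switching to broth still leaves you with reduced titres. Phages cross the membrane without evaporation pulling them up, and they multiply in sealed wells. Whey is an unproven sample for this setup, so first spike some with a known phage, confirm that it amplifies, and check that the wells keep their volume.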